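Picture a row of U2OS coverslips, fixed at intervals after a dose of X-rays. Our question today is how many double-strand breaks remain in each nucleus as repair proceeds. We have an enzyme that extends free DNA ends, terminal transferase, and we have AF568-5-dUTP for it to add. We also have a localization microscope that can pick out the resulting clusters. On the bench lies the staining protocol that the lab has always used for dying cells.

A quick count with that protocol would probably come out too low. Why? It supplies excess natural dNTPs for just an hour, and the enzyme apparently adds those far faster than the bulky dye nucleotide. Some ends get completely dark tails. A dying nucleus has ends to spare, but you need each one. So use 50 µM dye-dUTP with only 10 µM total dNTPs, and incubate for 12 hours at 37 °C, humidified and shielded from light. The size of the loss is unknown, so check on equally irradiated samples that counts above background level off as you adjust time and dNTPs.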